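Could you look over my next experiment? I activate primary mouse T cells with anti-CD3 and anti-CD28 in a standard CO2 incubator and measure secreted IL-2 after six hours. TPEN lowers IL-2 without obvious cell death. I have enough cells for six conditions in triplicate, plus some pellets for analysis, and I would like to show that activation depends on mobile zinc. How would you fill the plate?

Most people would first add zinc to the TPEN and look for IL-2 to return. It probably would, even if your cells need copper. With oxygen present, TPEN can strip tightly held Cu(I) by trapping it as Cu(II). This chemistry was demonstrated in buffer, but you should assume it can happen in your incubator. Zinc leaves TPEN slowly and competes for it even at equilibrium, so it protects copper as well. I would test copper itself.

1. Run a six-hour viability pilot with TPEN, the Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). In fibroblasts, expect 10 µM PSP-2 for five hours to remove about half the copper, but find your own dose for T cells. Do not substitute bathocuproine disulfonate, which stays outside cells.

2. Give your first four conditions to vehicle, TPEN, PSP-2 and copper-loaded PSP-2. Run them together on one cell preparation, matching the solvent and using the same concentration of both PSP-2 forms. These matter most.

3. Use the remaining two for another PSP-2 dose and zinc-loaded TPEN. The latter tells you only whether the chelator must be unoccupied to act.

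4. Collect supernatants for IL-2, recheck viability, and submit washed pellets for inductively coupled plasma mass spectrometry. Ask for copper, zinc, manganese and iron, since TPEN can lower all four.

5. Read the conditions together. If PSP-2 lowers IL-2 and its loaded form does not, copper is implicated. Zinc might still contribute, but your TPEN result cannot establish that. If only TPEN works although PSP-2 lowered copper, zinc becomes more plausible, with manganese and iron still possible. If either loaded chelator suppresses IL-2, suspect an effect unrelated to metal removal.

6. Should the results favor zinc, confirm them with zinc imaging or by manipulating a zinc transporter before you write the claim.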